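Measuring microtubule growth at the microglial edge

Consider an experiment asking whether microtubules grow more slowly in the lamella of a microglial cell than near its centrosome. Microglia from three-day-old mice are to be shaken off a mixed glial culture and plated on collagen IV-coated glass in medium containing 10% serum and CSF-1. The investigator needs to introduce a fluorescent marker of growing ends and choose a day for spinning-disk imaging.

These are neonatal mouse cells in serum and CSF-1. Despite microglia's reputation for resisting AAV, such cultures show trackable comets two days after receiving single-stranded AAV-DJ, making mRNA or a specialized capsid an unnecessary starting point. Apply a CBh-driven plus-tip eGFP vector at an MOI of 5 × 10^4. Since laboratories obtain differing results, assess comets, survival and inflammatory markers in the first experiment, using untreated, virus-only and LPS wells. Virus alone should leave cells healthy and unactivated, with distinct comets. On that result, film both regions at 48 hours.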